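When does a positive signal fail to identify its source?

Rat fat cells being reprogrammed into myelin-forming cells are often scored with the marker O4. However, one reprogramming factor, Sox10, induces O4 without full conversion. Scoring a more discriminating protein together with branched shape avoids crediting these incomplete cells.

Arctic water is surveyed with PCR primers regarded as specific for the diatom genus Pseudo-nitzschia. They also amplify a different genus, giving a product of plausible size. Unless products are identified against sequenced references, the survey gains a false species.

Both tests respond faithfully to a property that is shared more widely than their users assume.

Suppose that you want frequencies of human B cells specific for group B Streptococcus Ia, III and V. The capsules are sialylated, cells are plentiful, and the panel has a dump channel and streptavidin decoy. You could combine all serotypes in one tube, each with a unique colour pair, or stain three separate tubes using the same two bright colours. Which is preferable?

Again one signal stands for identity, so anything sharing it joins the count.

| Role | Reprogramming | Diatoms | Blood |
|---|---|---|---|
| Signal | O4 | PCR product | Capsule binding |
| Intruder | Unconverted cells | Another genus | B cells probably binding sialic acid through Siglecs |
| Inflated result | Conversion | Richness | Specific frequency |

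In separate tubes, broadly binding cells would look specific every time. They are B cells and bind the polysaccharide, so the dump, decoy and dual labelling all pass them.

Choose the combined tube, which exposes them. Unlike in the other cases, you can also reduce the unwanted signal at its source, which matters because simply discarding these cells may lose specific ones. Pre-block with 10 µg/mL anti-Siglec-9, then add multimers for 30 minutes on ice. Count cells positive for exactly their serotype's two fluorochromes, and list the remaining cross-reactive cells separately.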